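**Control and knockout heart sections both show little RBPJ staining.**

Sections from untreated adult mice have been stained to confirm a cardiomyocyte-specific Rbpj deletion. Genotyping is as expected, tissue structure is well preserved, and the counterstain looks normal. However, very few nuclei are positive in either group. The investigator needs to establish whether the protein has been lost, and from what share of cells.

**Read the clone name before changing detection.** T6709 behaves as a reporter of Notch activation in tissue. Unstressed heart has RBPJ but little Notch activity, so this clone can make both genotypes look deleted. Do not count on stronger amplification to separate them.

**Restain for total RBPJ.** Cell Signaling's rabbit monoclonal D10A4 is one option. Give paraffin sections pH 9 heat retrieval and a 5% BSA block. Start the primary at 1:300 overnight at 4°C, then allow one hour at room temperature for the secondary.

**Inspect the controls before scoring.** Cardiomyocyte nuclei in control hearts and non-myocyte nuclei in knockouts should now be positive. If they are not, examine retrieval and detection. Once they are, identify cardiomyocytes with mouse anti-α-actinin and calculate loss as 1 − (knockout positive fraction ÷ control positive fraction).

**Confirm the diagnosis locally.** Findings with T6709 differ between laboratories. The explanation is supported if it stains injured heart but misses resting control tissue that D10A4 stains on an adjacent section.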